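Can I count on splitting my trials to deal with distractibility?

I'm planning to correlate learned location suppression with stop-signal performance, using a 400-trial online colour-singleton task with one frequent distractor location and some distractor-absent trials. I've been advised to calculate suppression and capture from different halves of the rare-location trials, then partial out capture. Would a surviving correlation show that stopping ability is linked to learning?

No. Splitting does remove the trial noise the two scores share, which contributes to their usual correlation of about .6. But capture is itself measured noisily, so the adjustment is incomplete and a surviving association could still reflect distractibility.

Splitting also leaves your larger problem untouched, which is that individual suppression scores are unreliable. Start by running 5,000 random splits for suppression, capture and stopping, applying 2r/(1+r). Identify outliers with the minimum covariance determinant on odd and even scores, and give reliabilities both ways, since extreme people can be genuine. Expect suppression to keep only about a third of its reliability without them.

Now work out √(suppression reliability × stopping reliability). If your sample couldn't detect a correlation that size, improve the task first. Adding trials is the place to start, though its benefit is unproven.

If reliability is adequate, follow the advice. Take S as one rare-location half minus frequent-location time, and C as the other half minus absent time. With stopping as Y, calculate (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Halving can hide real overlap, so report this beside the raw correlation even if S and C barely correlate.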